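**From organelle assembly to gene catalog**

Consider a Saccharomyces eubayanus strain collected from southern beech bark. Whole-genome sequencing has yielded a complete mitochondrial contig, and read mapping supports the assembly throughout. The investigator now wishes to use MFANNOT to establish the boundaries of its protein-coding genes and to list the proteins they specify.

Define the boundaries with genetic code 4 (`-g 4`), then translate the joined exons separately with code 3. Although Saccharomyces uses code 3, that setting permits MFANNOT to begin genes at AUA, a triplet common in AT-rich flanks but not known to initiate these genes. Many predicted proteins consequently gain false N-terminal residues. Code 4 avoids these starts while preserving the same stops. Its translations must be replaced, however, because this organism reads CUN as threonine and internal AUA as methionine. Verify that each core gene begins at an AUG consistent with curated homologs.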